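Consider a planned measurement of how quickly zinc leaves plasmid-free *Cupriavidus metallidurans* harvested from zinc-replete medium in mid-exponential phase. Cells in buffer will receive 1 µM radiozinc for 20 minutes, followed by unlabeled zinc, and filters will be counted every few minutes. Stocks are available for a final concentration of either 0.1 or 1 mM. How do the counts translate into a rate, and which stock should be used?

Let L be cell-associated label. Treating the cell as one pool,

dL/dt = (zinc influx × labeled fraction outside) − (zinc export × labeled fraction inside).

The chase is meant to shrink the first term. With 1 µM tracer, 0.1 mM unlabeled zinc lowers the outside fraction to about 1%, and 1 mM lowers it to about 0.1%. If nothing else changed, the stronger chase would always win.

However, the chase also supplies metal, so the other quantities need not stay fixed. For these zinc-replete cells in buffer, initial net loss is actually about 40% slower at 1 mM. The likely cause is overload, which could reduce either export or the labeled fraction inside. Label might instead be trapped outside the cytoplasm, which this equation omits.

Counts alone cannot separate these terms. What they provide is k = −(initial slope of L)/L₀, where L₀ is the label at the start of the chase. So add 0.1 mM zinc, sample for 20 minutes, and present k as the net rate at 0.1 mM.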